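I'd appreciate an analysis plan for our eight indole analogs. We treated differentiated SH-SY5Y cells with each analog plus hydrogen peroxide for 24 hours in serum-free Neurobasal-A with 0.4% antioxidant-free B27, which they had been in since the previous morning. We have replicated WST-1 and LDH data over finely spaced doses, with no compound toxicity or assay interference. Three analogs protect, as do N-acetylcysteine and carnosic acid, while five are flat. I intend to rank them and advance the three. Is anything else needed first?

Calculate percent protection for each readout as 100 × (analog with peroxide − peroxide alone) / (vehicle − peroxide alone), and rank the analogs with confidence intervals.

Had the five flat curves come from DMEM with 1% serum, I would request a Neurobasal repeat, because protection can go unseen there despite successful N-acetylcysteine wells. You treated cells already settled in the medium I would have suggested, so no such repeat is needed. Advance your three and shelve the others, describing the ranking as specific to peroxide injury in SH-SY5Y cells under these culture conditions.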